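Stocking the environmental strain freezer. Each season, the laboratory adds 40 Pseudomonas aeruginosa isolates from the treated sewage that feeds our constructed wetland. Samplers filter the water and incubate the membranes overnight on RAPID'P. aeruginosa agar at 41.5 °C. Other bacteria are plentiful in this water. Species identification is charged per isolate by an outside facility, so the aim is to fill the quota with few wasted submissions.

1. Budget 1.5 picks per isolate wanted, or 60 for this quota, because only about two thirds will be P. aeruginosa. Work from filters with 10–80 colonies.
2. Take brown and brown-tinged colonies along with blue and green ones. Choosing just the clean blues and greens would yield mainly other bacteria and leave most of the target behind.
3. Transfer each pick onto bare RAPID'P. aeruginosa agar, using up to eight sectors per dish. A colony that grew on top of a filter has yet to show that it can grow on the medium itself.
4. Incubate for 21 ± 3 hours at 41.5 °C, then keep sectors with blue, green or brown growth. About 45 should remain. The lost quarter consists almost entirely of unwanted organisms, which makes this an inexpensive screen.
5. Submit the survivors for MALDI-TOF before freezing, since a few other species will persist.
6. Revise the picking ratio after the first batch, as it is only a planning estimate. Check the benefit afresh if the medium changes, and do not expect it on mPA-C.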